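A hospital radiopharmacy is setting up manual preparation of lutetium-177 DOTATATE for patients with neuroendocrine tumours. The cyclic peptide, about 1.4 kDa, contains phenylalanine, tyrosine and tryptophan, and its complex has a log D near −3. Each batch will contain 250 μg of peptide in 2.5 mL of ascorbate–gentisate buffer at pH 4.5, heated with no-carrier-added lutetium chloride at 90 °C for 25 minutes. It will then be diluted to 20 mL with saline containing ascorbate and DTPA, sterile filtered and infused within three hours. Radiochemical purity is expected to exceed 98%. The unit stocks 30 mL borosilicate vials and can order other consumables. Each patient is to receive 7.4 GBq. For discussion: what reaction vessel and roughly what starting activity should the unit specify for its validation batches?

The simplest choice is the stocked borosilicate vial with a modest excess of activity, provided the activity actually comes back out of it. Purity measured on the solution would not reveal material left on the wall, and the aromatic residues make me wonder about adsorption. But a log D near −3 describes a very hydrophilic complex, and 250 μg at 100 μg/mL is hardly a trace. Assuming a typical monolayer of 0.1 to 0.2 μg/cm² over 40 cm², I would lose only 4 to 8 μg, about 3% at most. That gives me no reason to order special vessels.

Could metals from the glass compete for the chelator? I have about 180 nmol of peptide, against roughly 11 to 15 nmol of lutetium in 8 GBq at typical no-carrier-added specific activities. That leaves a comfortable excess, and pharmaceutical borosilicate should leach little in 25 minutes at pH 4.5. Radiolysis is addressed by ascorbate, gentisate, dilution and prompt use. The vial is large for 2.5 mL, but sealed and upright in a fitted heater it should heat adequately, and it lets me dilute in place, saving a transfer.

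For the activity, the 6.65-day half-life costs about 1.3% over three hours. The small unlabelled fraction passes through the filter as the DTPA complex, so it affects purity without lowering the assayed dose. If I allow a typical 5 to 8% for the vial, filter and lines, I need about 7.9 to 8.2 GBq. That allowance is my one unmeasured input, so during validation I would compare starting and product activities, assaying the emptied vial and filter to account for the difference.

I would specify the stocked 30 mL borosilicate vial, sterile and crimp sealed, with about 8 GBq at the start of labelling. I am confident about the vessel and expect the measured recovery to move the activity by only a few percent.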